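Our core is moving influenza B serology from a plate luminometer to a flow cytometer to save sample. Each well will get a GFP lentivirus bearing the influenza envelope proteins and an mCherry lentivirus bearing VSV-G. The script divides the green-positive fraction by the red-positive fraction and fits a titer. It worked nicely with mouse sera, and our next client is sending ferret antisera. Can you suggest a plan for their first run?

Qualify the red virus with the client's sera before using that script. Ferret serum can reduce VSV-G entry nonspecifically, even when heated and treated with receptor-destroying enzyme, whatever instrument counts the infected cells. Halving the red fraction doubles your ratio and hides neutralization. Success with mice does not settle this.

1. Get an mCherry stock bearing RdPro, the modified RD114 envelope, as your preferred standard. Data on it are scant, so it needs checking too.
2. Expose each red stock to full dilution series of several pre-immune and immune ferret sera. Match the final cells, backbone and serum preparation, and keep infection in the linear range.
3. Analyze each color alone as 100 × (positive fraction with serum − uninfected background) / (positive fraction without serum − uninfected background).
4. Enable the ratio only for a standard that remains within no-serum scatter and shows no trend, especially in the least diluted wells. If both standards decline, examine viability and general inhibition.

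If you have only VSV-G and it drops, normalize green to no-serum wells and use matched pre-immune samples for specificity.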